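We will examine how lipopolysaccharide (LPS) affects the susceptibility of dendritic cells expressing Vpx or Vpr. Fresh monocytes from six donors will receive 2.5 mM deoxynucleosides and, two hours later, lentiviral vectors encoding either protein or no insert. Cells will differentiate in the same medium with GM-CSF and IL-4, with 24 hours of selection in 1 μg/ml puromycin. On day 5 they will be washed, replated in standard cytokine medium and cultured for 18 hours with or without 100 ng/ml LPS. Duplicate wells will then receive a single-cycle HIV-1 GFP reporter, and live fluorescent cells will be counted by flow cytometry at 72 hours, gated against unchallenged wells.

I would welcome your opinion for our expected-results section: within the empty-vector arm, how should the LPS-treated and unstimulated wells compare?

Your empty-vector cells retain SAMHD1, which keeps dNTP levels low and makes dendritic cells poorly permissive to HIV-1. Eighteen hours of LPS will add maturation and a type I interferon response, imposing further blocks around reverse transcription and nuclear entry.

One possible complication is the deoxynucleoside supplement, which helps the first vector bypass SAMHD1 and could help the reporter too. However, you wash it out 18 hours before challenge, and active SAMHD1 should deplete much of the surplus. Any remainder would raise baseline infection without removing the interferon-induced blocks that are independent of dNTP supply. The more practical consequence of washout is that unstimulated infection may be low enough to limit the fold reduction you can measure.

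Transduction and debris from puromycin selection could also activate the cells beforehand. To erase the comparison, that would have to leave them almost fully antiviral on day 5. Some priming is plausible, but it is unlikely to match a fresh exposure to 100 ng/ml LPS, and CD86 staining of unstimulated cells would show its extent.

I would write that LPS is expected to markedly reduce the percentage of live GFP-positive cells in the empty-vector arm relative to donor-matched unstimulated wells. As a rough estimate, expect a few percent positive without LPS, depending on reporter dose, and a severalfold to more than tenfold drop with it. Use enough reporter to put unstimulated wells clearly above the unchallenged gate, and report the reduction as a lower bound if the LPS wells reach background.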